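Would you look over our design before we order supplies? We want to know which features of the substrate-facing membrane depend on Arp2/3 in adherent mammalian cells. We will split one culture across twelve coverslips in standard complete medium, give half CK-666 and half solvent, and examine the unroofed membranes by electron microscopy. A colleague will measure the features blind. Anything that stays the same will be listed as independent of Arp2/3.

That design could wrongly label features as independent, because many branched networks withstand CK-666 at ordinary serum levels of 2–10%.

1. Precondition both arms in 0.1% serum for approximately 18 hours, so that starvation effects are shared.
2. Keeping that serum level, give 200 µM drug or matching solvent for 4 hours.
3. Reserve extra coverslips in 10% serum to reveal what starvation changes.
4. Have your colleague tally features touching branched actin in all groups.

The regimen has only qualitative backing, so trust the tally. Wherever branches remain common after treatment, report unchanged features as unresolved.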